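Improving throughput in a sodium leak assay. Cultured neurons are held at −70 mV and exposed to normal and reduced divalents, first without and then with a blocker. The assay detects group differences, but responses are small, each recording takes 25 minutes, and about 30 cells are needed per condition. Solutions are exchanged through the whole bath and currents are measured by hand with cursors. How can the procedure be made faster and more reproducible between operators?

Switch to fast local perfusion, since bath exchange probably takes most of those 25 minutes and lets drift obscure small responses. Then automate the protocol and analysis.

- Place a multibarrel pipette or low-volume manifold outlet 100 to 200 µm from the cell, with matched flows around 0.2 mL/min and valves triggered by the acquisition software. Check exchange daily using an open pipette and diluted saline.
- After three minutes of settling, give three 10-second low-divalent applications separated by 20-second washes. Apply blocker to steady state and repeat. This should take eight to ten minutes.
- Script the measurement as the mean of each application's last three seconds minus the flanking baselines. Average the repeats and report the blocker-sensitive response in pA/pF.
- Check the voltage, since low divalents may recruit a gadolinium-sensitive outward current that masks the leak at −70 mV. In 1 µM TTX, add 50 ms steps from −100 to −50 mV in each solution. If the blocker-sensitive response reverses well below 0 mV, also report it at −100 mV. Multiplying by 0.7 estimates the leak response at −70 mV, but assumes pure, ohmic leak and could err either way.
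- Fix acceptance criteria beforehand, such as access below 20 MΩ changing by less than 20%, and have every operator record all groups blind.

Run the script on existing recordings first to see how much scatter comes from cursor placement. Then pilot about ten cells per group, including vehicle applications to measure rundown, and recalculate sample size. If variation is mostly between cultures, use more cultures with fewer cells each.

If local perfusion isn't feasible, a small chamber and short tubing recover much of the time. With a poorly reversible blocker, plate on small coverslips and use one per cell.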